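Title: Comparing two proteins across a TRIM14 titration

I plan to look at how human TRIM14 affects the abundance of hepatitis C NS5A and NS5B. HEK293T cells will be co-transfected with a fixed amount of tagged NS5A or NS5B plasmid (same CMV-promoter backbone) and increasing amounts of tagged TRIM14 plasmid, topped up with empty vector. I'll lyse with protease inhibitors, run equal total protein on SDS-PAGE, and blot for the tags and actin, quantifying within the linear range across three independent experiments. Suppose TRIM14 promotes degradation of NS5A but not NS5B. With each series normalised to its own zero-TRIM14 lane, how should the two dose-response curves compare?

Your signal starts with plasmid uptake and transcription, so TRIM14 could lower NS5A by reducing its mRNA. However, total DNA is constant and both targets share a promoter and backbone, so competition or CMV repression should pull both down similarly. Mimicking selective degradation would take a substantial effect specific to the NS5A transcript, which nothing here suggests.

Once made, both proteins associate with membranes and could be left in the pellet when you clear the lysate. A constant fractional loss cancels on normalisation, as do differences in transfer and tag detection. Only a TRIM14-dependent shift in solubility would distort the curves, and lysing directly in SDS would cover that possibility. On the gel, NS5A can split between phosphorylated forms, so quantify those bands together.

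Both curves should therefore start at 1, with NS5A falling as TRIM14 increases, possibly to a plateau, while NS5B stays near 1. Any mild shared dip at the highest dose would suggest expression competition, with NS5A still lying lower. That pattern shows a selective reduction in NS5A abundance, as your hypothesis predicts. To attribute it to degradation from the data themselves, you would add a cycloheximide chase or inhibitor rescue.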